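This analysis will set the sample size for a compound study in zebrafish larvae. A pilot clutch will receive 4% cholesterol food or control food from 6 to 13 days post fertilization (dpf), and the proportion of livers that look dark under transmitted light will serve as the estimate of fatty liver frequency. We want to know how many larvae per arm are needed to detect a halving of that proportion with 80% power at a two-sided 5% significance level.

Counts of dark livers arise from both the diet and the scoring schedule. At 14 dpf, about two thirds to three quarters of cholesterol-fed larvae score dark, whether recently fed or fasted for a day. At 15 dpf, following a 48-hour fast, nearly all do, and controls remain clear. Scoring promptly after the feeding period would therefore lower the baseline, shrink the absolute difference that a halving represents, and demand more animals.

Both pilot groups will be fed twice daily, fasted for 48 hours from the last meal, and scored blind. Poor separation will prompt a review of diet preparation and intake, with Oil Red O staining before any scale-up.

With p as the dark proportion on cholesterol and q = p/2, the approximate number per arm is:

n = (1.96 + 0.84)² × [p(1 − p) + q(1 − q)] / (p − q)².

Because p should lie near one, we will refine this by simulation, allowing for variation among tanks. The main study will be sized on the 15 dpf estimate and will use the same 48-hour fast.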